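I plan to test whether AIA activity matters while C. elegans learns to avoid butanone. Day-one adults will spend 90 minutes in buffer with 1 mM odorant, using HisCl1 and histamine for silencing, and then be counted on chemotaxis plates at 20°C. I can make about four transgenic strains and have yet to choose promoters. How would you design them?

You will be disabling part of a system and judging by whether the whole still works. Wherever two parts can sustain an outcome, that makes either seem unnecessary. An Alix protein fragment, for instance, holds its partner Gag at two sites, so a binding test stays positive after one contact breaks.

Here AIA would be the broken contact, and other neurons probably the one that holds. Choosing purely for specificity could lead you to exclude AIA wrongly: learning persists with short ins-1 or ttx-3 intron 7 drivers, yet is almost lost with a gcy-28d line that includes additional neurons.

Make gcy-28d::HisCl1::SL2::GFP your main strain, injecting at 5 ng/µL and integrating a line with reliable expression in AIA plus the other cells. Confirm that it learns without histamine and fails at 10 mM. For the second strain, add sense and antisense HisCl1 RNA under the long ins-1 promoter to spare AIA. For the third, target GFP instead, to check where knockdown reaches. Use the fourth for a restricted comparison, but base your claim about AIA on whether the second strain regains learning.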